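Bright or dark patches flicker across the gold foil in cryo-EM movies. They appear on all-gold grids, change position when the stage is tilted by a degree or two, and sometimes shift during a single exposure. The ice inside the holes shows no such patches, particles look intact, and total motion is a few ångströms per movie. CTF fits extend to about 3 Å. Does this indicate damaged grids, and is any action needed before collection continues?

No, the grids sound fine, and you can keep collecting. The patches are diffraction contrast from the polycrystalline gold foil. A grain that meets a Bragg condition scatters strongly out of the direct beam and looks dark, while diffracted electrons that reach the detector can form bright patches displaced by defocus.

Bragg angles at these voltages are well under a degree, so a small tilt changes which grains diffract. Slight flexing under the beam does the same during an exposure. Vitreous ice has no lattice and cannot show the effect. Intact particles, a few ångströms of motion and 3 Å CTF fits all point to healthy data.

A few routine habits help with gold grids:

- Keep exposures centred in the holes, with the beam touching the surrounding foil evenly where possible to limit charging and movement.
- Exclude foil from particle picking, since its contrast attracts false picks.
- If gold fills much of an image, check the motion trajectories, because changing patches can mislead alignment.
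- Use a carbon specimen for astigmatism and coma correction, as gold foil gives poor Thon rings.

Similar flickering inside the holes, with sharp spots or a ring near 3.7 Å in the power spectrum, would indicate crystalline ice. If that appears, move to another square.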